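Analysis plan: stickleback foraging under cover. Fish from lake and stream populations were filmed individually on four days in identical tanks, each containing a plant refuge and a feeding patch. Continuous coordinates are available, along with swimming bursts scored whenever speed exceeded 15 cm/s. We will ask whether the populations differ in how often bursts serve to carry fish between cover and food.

Fish can ease out of cover and glide into the patch below threshold, so a complete crossing may yield a burst touching one zone or none. We will therefore classify every event twice: once from onset to offset, and once with 1 s of track added at each end.

Fragments of one movement will be merged first. Counts, speeds and durations will come from unextended bursts. Each window will be labeled refuge, patch, both or neither, with visit order retained for direction.

For each window, we will fit log[P(category)/P(neither)] = population × day + fish-specific intercept and day slope, and report predicted probabilities. Conclusions about routes will rest on the extended tracks. A difference confined to unextended bursts will be interpreted as concerning where fish swim fast.

One second is only a starting value for this species. We will check when burst-aligned speed returns to baseline, inspect video, and repeat at 0.5 and 2 s. Because longer windows touch more zones anyway, we will also score equally long burst-free windows matched for fish, session period and starting zone.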